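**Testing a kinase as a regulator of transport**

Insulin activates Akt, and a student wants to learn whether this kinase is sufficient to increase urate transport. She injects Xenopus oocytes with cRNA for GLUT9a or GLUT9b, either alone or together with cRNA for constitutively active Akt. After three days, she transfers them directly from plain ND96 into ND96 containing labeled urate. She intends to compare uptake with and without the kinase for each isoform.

The choice of bath depends on where the signal starts. When added insulin must act through the oocyte's own receptor, the 2 mM K⁺ in ND96 can hide a severalfold response and even change which isoform seems more responsive. Such experiments call for treatment and uptake in isotonic potassium-free medium. Here, however, the kinase is already active and no hormone is applied. The signal does not depend on stimulating the receptor, so ordinary ND96 is appropriate.

The student should proceed with a conventional coexpression analysis. She first chooses an interval over which uptake is linear in the fastest group. She subtracts uptake in water-injected oocytes from the transporter-only values, and uptake in Akt-only oocytes from the coexpression values. For each isoform, she then reports the ratio and the difference between the corrected means, repeating the experiment with oocytes from several frogs.

The amount of transporter cRNA should stay constant, and a kinase-dead construct will help control for the burden of translating a second message. The conclusion will concern what active Akt can do to each isoform in oocytes.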